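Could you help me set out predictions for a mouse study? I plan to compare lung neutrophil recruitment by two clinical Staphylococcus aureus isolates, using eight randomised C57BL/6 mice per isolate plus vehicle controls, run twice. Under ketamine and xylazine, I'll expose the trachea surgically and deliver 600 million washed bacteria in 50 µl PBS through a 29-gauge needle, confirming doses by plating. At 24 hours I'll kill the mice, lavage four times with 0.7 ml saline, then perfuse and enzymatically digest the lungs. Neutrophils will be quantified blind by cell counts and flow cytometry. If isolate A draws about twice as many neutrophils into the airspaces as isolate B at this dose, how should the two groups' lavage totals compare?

Lavage samples the airspaces, so you would expect about twice as many neutrophils from the isolate A mice, calculated as total cells recovered multiplied by the neutrophil fraction.

The surgery and instilled liquid can recruit some neutrophils themselves, and a background shared by both groups would pull the ratio towards one. It would have to be large to matter, though: reducing 2 to 1.5 takes a background equal to the entire response to isolate B. As rough estimates, sterile PBS leaves thousands to tens of thousands of neutrophils in the lavage at 24 hours, whereas a heavy staphylococcal inoculum brings in millions. Even a generous background of 50,000, added to responses of 4 million and 2 million, gives a ratio of 1.98. Your vehicle controls will also measure that contribution directly.

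The straightforward prediction holds. Lavage neutrophil totals should be about twice as high with isolate A as with isolate B, and both should be far above the vehicle controls.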